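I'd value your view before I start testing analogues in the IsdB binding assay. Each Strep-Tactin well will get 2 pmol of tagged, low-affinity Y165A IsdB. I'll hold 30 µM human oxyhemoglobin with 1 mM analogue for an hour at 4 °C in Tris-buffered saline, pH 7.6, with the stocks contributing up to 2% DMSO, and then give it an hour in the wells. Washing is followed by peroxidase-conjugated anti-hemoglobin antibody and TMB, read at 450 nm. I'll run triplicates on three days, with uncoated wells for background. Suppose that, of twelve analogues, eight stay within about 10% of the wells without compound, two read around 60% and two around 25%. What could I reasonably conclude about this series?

The colour reports hemoglobin retained on the receptor after washing, so the issue is whether anything besides weakened binding could lower it for just four analogues.

DMSO is one candidate, since it could alter hemoglobin or its binding relative to solvent-free wells. To explain the hits, however, it would have to remove 40 to 75% of the signal. That is unlikely at 2% or less in cold buffer, and eight analogues delivered in the same way leave the signal almost unchanged. Solvent enhancement that happened to cancel inhibition in all eight is also implausible. Bringing every well, including the controls, to the same DMSO concentration removes the remaining uncertainty.

Direct interference with detection is another candidate. Coloured or reducing compounds can distort a TMB reading, but free analogue is washed away before the antibody and substrate are added. Very little should remain to cause such large decreases.

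At 1 mM, an individual analogue could also aggregate, oxidise hemoglobin or otherwise damage a protein. The eight inactive relatives argue against a general effect of the scaffold, although they cannot clear each hit. This limits claims about mechanism, and it can be checked through solubility and the hemoglobin visible spectrum during follow-up.

The reasonable conclusion is that four analogues reduce hemoglobin binding to Y165A IsdB, two strongly and two moderately, while eight show little or no activity under these conditions. That is a useful preliminary structure-activity ranking. The two reading 25% should go first into dose-response measurements and an independent binding assay, followed by the two reading 60%. The percentages are not affinities, particularly as 30 µM hemoglobin may hide weak inhibitors, and activity against the tighter-binding wild-type receptor remains to be established.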